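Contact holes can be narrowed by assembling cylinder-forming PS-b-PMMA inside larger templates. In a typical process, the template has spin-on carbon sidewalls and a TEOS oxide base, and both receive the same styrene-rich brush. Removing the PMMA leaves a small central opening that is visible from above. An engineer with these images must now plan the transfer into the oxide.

**1. Does one brush guarantee one wetting preference?**

No. The sidewalls can become PS-wetting while the base still favors PMMA.

**2. What then lies below the opening?**

PMMA spreads across the base without joining the cylinder, and its partner PS blocks fill the gap. Expect tens of nanometers of residue, far beyond a brush-only allowance.

**3. What sets the clearing time?**

Evidence across processes is limited, so section your own sample for TEM. Divide residue thickness by the in-hole rate of directional oxygen plasma, add overetch, and confirm the mask will last.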